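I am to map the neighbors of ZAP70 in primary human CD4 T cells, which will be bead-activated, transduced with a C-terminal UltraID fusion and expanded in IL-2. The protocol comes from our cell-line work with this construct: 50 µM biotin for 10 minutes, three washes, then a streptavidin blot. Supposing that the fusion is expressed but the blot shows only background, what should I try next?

Before redrawing the construct, I should ask where its pass mark came from. I would be judging new cells by a single setting that suited an easy responder. Anything that needs a harder push stays silent at such a setting, so a difference in degree reads as complete failure. Touch testing in rats has this problem: filaments stiff enough to make a paw withdraw can draw no response from the chin of a feeding animal, which does flinch at stiffer ones.

My ten-minute pulse is the paw filament. In expanded primary T cells it can give no detectable labeling, perhaps because their carboxylases claim the biotin, though that is untested. I could spend a month moving the tag on a perfectly good fusion.

So I'll change the labeling first, since these cells can need ten times the biotin and hours to use it. I'll start with 500 µM for 16 hours at 37°C, from an aqueous stock, within a pilot of 50 and 500 µM at 2 and 16 hours. Untransduced and GFP-UltraID cells will go alongside, with every culture tested with and without added biotin. I won't starve them of biotin to clean up the background, because that is reported to stress T cells. They will stay in normal medium and get a thorough wash before lysis.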